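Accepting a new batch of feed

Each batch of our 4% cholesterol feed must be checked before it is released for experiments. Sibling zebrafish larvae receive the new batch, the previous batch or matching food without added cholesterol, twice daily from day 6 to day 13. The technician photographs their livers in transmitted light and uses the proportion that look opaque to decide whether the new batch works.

1. After the final meal on day 13, move all groups into clean water, because leftover food allows continued feeding.
2. **Withhold food for 48 hours.** Opacity becomes much more consistent by the second day. Stopping at 24 hours leaves many responders clear and can make good feed look weak.
3. On day 15, image anesthetized larvae at one lamp, exposure and white balance setting, so that batches are comparable.
4. Count opaque livers and record mean liver gray value divided by mean adjacent muscle gray value. This ratio falls with darkening and backs up your judgment.
5. Verify that larvae on plain food remain clear, since prolonged starvation alone can produce fatty liver.
6. Stain a subset with Oil Red O, because darkness is only indirect evidence of fat.
7. Compare the batches and log the outcome as fasting-associated steatosis, with the hours fasted, so that later checks match.

Support for this interval is modest, and strains differ. For each new stock, image individually housed larvae at 0, 24 and 48 hours and adopt the time that best separates cholesterol feed from plain feed.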